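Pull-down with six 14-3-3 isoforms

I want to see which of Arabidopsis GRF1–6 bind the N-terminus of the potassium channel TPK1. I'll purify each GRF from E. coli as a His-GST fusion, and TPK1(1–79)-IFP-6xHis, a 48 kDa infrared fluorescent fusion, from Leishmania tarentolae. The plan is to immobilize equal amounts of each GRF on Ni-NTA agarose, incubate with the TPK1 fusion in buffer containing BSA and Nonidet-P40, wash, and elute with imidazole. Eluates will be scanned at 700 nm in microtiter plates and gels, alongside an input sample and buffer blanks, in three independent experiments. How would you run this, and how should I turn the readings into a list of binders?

Ni-NTA captures proteins through their histidine tags, and both your GRFs and your TPK1 fusion have one. TPK1 will therefore bind free nickel sites directly and come off with imidazole whether or not it touches a GRF. Ordinary stickiness of the beads, GST or IFP is a smaller matter that BSA and detergent help suppress, but neither blocks His-tag binding. As planned, expect all six eluates to fluoresce and contain the TPK1 fusion, as would beads with no GRF. Buffer blanks would not reveal this, and the readings could not identify binders.

Use glutathione agarose instead, capturing equal amounts of each GRF through GST. Incubate with the TPK1 fusion, wash, and elute with about 10 to 20 mM reduced glutathione at pH 8. Include GST-only and empty beads with the TPK1 fusion, and test each GRF against IFP-6xHis alone. Since 14-3-3 binding generally depends on phosphorylation of the partner, prepare TPK1 with phosphatase inhibitors.

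For each experiment, subtract the GST-only signal, express the remainder as a fraction of input, and check by Coomassie staining that bait recovery was comparable. Confirm on the gel that the fluorescence belongs to the intact fusion. List an isoform as a binder if it clearly exceeds both the GST-only and IFP-only controls in all three experiments, and report the others as showing no detectable binding under these conditions.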